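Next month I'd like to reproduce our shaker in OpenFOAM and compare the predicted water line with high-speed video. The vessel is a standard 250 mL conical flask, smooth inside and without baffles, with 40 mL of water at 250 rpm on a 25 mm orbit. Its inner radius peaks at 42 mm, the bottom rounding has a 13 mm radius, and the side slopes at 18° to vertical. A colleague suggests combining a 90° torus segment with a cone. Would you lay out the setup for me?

I would alter your colleague's shape, because that choice has a large effect on your comparison. A 90° segment meets your cone with an 18° break in slope. In this very setup, such a break leaves the simulated crest and tail below the real ones, by some 15 mm where it is worst, and creates a shoulder your video won't show. The wave's angular position still looks convincing.

1. Make the wall continuous in slope. Turn the bottom arc through 90° + α, where α is the side angle, giving 108°. For rounding radius r and peak radius R, attach the cone at height r(1 + sin α), or 17.0 mm, and radius R − r(1 − cos α), or 41.4 mm. This disposes of the shoulder and the greater part of the height deficit. The reason so small a break matters hasn't been pinned down, but you don't need it to apply the fix.

2. Give the mesh a 140 µm first layer at the wall. Don't be surprised if the thin water film visible on the glass is absent from the simulation.

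3. Use volume of fluid with k-ω SST. That turbulence model reproduces measured power input, while laminar runs can give only half of it.

4. Represent shaking as a horizontal acceleration that rotates with the shaker. Its magnitude is (2πn)²d₀/2, so n = 4.167 revolutions per second and an orbit of d₀ = 0.025 m give roughly 8.6 m/s².

5. Sample at 50, 250, 450, 650, 850 and 1050 µm from the wall. At each distance, plot the height of the 0.5 liquid-fraction crossing against angle. If a curve barely varies around the circumference, it is following film, and you should use one further inward.

6. Lay the bulk curve over the video outline. Investigate sampling distance, near-wall cells and the flask's real measurements if the crest misses by more than a few millimetres.

If only a small crest offset and a slight tail difference remain, accept the model and proceed.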